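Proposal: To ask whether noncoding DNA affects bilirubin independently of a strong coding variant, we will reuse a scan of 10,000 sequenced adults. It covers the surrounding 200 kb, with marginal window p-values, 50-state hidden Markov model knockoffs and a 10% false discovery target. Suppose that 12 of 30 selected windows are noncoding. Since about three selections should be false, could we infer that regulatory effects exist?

Review: The argument rests on an error allowance measured with surrogate data, using a test that cannot tell direct effects from inherited ones. When surrogates retain too little of the originals' association with a true cause, inherited effects pass as discoveries without raising the allowance.

The coding variant is such a cause, and linked noncoding windows probably follow it better than their knockoffs do. Well over three selections could be false, conceivably all twelve, and we would be proposing regulation where there is none.

Even at 50 states, this generator can break the target under marginal scoring, whether variants are rare or common. Rerun with five joint sets of sequential regression knockoffs, which respect the target in comparable simulated data. Validate them with our score on hundreds of traits simulated from our genotypes, including traits driven by coding variants alone, to see how often noncoding windows follow. If rerunning is impossible, report the old pipeline's simulated false discovery rate, or call 10% nominal and state that the true rate may be higher.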